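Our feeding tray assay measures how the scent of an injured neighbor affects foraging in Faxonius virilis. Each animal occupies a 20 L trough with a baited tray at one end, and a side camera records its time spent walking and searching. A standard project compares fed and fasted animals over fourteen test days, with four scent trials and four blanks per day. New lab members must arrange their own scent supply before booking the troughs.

Most newcomers plan to sacrifice a crayfish every morning for freshness. That takes fourteen animals and changes the donor whenever the day changes. Rinse frozen promptly lasts about a month, so prepare it once.

1. Chill three donors, including a male and a female, for ten minutes and split them along the midline. This keeps anesthetics out of the cue.
2. Cut through both claw palms and three abdominal joints, rinsing every face with 10 mL of water. Filter and pool everything so that all subjects meet the same mixture.
3. Freeze 18 mL portions at −20°C without delay, because standing cue reportedly deteriorates within hours.
4. Thaw one daily and bring it to 180 mL, since full strength is unnecessary. Release 40 mL per trough within about 5 cm of the animal.
5. Dispose of leftovers after 3.5 hours, as refreezing is untested.
6. Compare cue with blanks from the first day to the last. Frozen cue has a mixed record elsewhere, and a narrowing gap may mean yours is fading.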